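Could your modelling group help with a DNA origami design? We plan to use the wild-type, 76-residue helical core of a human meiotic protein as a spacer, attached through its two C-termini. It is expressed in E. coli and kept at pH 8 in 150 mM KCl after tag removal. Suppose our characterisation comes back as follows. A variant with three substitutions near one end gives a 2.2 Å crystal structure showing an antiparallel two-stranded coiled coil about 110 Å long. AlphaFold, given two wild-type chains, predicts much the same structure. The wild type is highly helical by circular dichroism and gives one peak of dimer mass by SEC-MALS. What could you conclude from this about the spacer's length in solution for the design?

Let us sort the evidence by which molecule it describes. The 110 Å length belongs to a triple variant in a crystal. Your spacer is the wild type in solution, for which you have measured helicity and mass.

A helix rises about 1.5 Å per residue, so 76 residues give roughly 114 Å if unbroken. The crystal length is therefore sensible, and at 2.2 Å resolution I would not worry about mistracing. Your buffer is mild, and the single dimer peak argues against aggregation or a tetramer.

Now imagine that each helix turns back near its middle, making a four-helix bundle about half as long. Only a few residues need leave the helix, so circular dichroism would barely change. The mass would not change at all. Both solution results fit either shape, although the C-termini would be placed very differently.

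Could three substitutions decide between them? If the rod were overwhelmingly more stable, they would hardly matter. Near a balance, however, a few contacts can switch the population, and residues at the tip of a rod could be buried in the core of a folded bundle. Concentration matters too. In a crystal, packing can favour long helices, whereas at origami concentrations that support is gone, and with enough dilution the dimer itself could separate.

AlphaFold seems to bridge the gap because it received the wild type. But it learned largely from crystal structures, is often insensitive to a few substitutions, and does not measure which state dominates in solution. Its agreement shows that the rod is plausible for these chains.

So I would conclude that you have a helical dimer whose solution length is still undetermined, with about 110 Å as its likely upper end. Before fixing the origami dimensions, collect SEC-SAXS on the wild type in your working buffer, which should readily distinguish that rod from a bundle near 60 Å. The compact form is only a reasoned risk, but I am confident that these data do not exclude it.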